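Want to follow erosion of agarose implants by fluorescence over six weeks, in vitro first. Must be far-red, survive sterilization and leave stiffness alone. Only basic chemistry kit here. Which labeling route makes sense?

I'd lightly activate a small portion of agarose with carbonyldiimidazole (CDI), attach sulfo-Cy5 amine, and blend it into your unmodified agarose. This gives a carbamate link that should comfortably last six weeks at pH 7.4, and blending keeps the effect on stiffness small. NHS ester dyes barely label plain agarose in water, and periodate with a hydrazide gives a reversible link whose loss would look like erosion.

As a starting point, dissolve 0.5 g well-dried agarose in 15 mL anhydrous DMSO at 80 °C. Cool to room temperature, add 15 mg fresh CDI and stir, capped, for an hour. Keep everything dry, since water destroys CDI, and resist adding extra, which can crosslink the chains. Add 1 to 2 mg dye and 10 µL triethylamine, then stir overnight in the dark. Precipitate in ten volumes of ethanol and soak overnight in bicarbonate at pH 8.5 to remove leftover active groups.

Even water-soluble dye can linger unbound in agarose despite clean washes, then leak out and mimic erosion. Rinse with water then acetone, redissolve in about 65 mL DMSO, precipitate with acetone and soak in acetone overnight. Repeat the rinses and dry. To confirm this has cleared your dye, cast a little gel and bleach a spot on a confocal, repeating the cleanup if it recovers within ten minutes. Then try one part labeled to nine parts plain.

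For sterilization, autoclave the plain agarose and pass the labeled solution, hot and at about 1%, through a prewarmed 0.2 µm filter before mixing aseptically. If finished implants must be autoclaved, do it in their molds, since they'll melt, and check brightness and dye release afterward. Soaking in 70% ethanol is usually adequate in vitro, though it only disinfects. Avoid gamma and UV, which damage the dye.

Before committing six weeks, compare blended and plain gels in compression after sterilization, and reduce the labeled fraction if they differ. Soak the implants for a few days before time zero so that loose chains don't register as early erosion. Then measure both implant and medium, with a sealed gel as a bleaching control and dry weights at a few time points. If fluorescence in the medium passes a 3 kDa filter, suspect dye release unless mass is falling too.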